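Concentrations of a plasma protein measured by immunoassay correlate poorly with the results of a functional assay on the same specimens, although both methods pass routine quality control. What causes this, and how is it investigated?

Most often, the immunoassay counts molecules that are not active, and their share varies between people. Routine quality control shows that each method is stable, but cannot show that both measure the same thing.

The main causes, in my usual order of suspicion, are these:

1. The protein exists in several forms. Precursors, fragments, inhibitor complexes, dysfunctional variants and unassembled subunits may all bind the antibodies. ANGPTL3, for example, needs to be a trimer to inhibit endothelial lipase, but appears to circulate mostly as monomer, which an ordinary sandwich assay also counts. Use an assay specific for the active form, or report the ratio of activity to antigen.
2. Other plasma components affect the functional assay. Inhibitors, cofactors, related enzymes or drugs such as anticoagulants can alter the readout. Dilute further, supply excess cofactor, or capture the protein before measuring activity.
3. Handling has changed the activity. Delayed separation, thawing or the wrong anticoagulant can destroy or trigger activity while sparing antigen. Recollect and process promptly.
4. The immunoassay suffers interference. Heterophile antibodies, biotin or a hook effect typically produce a few striking outliers. Use blockers, dilution or another antibody pair.

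Start by plotting the paired results, because a narrow concentration range can give poor correlation even with two good assays. Then take about five discordant and five concordant specimens, run serial dilutions in both assays, and spike in active protein.

Activity that recovers on dilution, or poor recovery of spiked activity, suggests an inhibitor. Nonlinear immunoassay results suggest interference. If dilution and recovery are normal, suspect the endogenous protein itself, and compare fresh with stored plasma to exclude handling. Include an immunodepleted or antibody-neutralised sample to establish how much activity really belongs to your protein.

To identify the forms, immunoblot with antibodies to different domains, or run size exclusion chromatography and test each fraction in both assays. If activity requires an oligomer, add a native gel, since denaturing blots hide noncovalent assembly. If that is inconclusive, use immunocapture mass spectrometry, and sequence the gene in people with persistently low ratios. Both results may prove correct, in which case use the one that answers your clinical or biological question.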